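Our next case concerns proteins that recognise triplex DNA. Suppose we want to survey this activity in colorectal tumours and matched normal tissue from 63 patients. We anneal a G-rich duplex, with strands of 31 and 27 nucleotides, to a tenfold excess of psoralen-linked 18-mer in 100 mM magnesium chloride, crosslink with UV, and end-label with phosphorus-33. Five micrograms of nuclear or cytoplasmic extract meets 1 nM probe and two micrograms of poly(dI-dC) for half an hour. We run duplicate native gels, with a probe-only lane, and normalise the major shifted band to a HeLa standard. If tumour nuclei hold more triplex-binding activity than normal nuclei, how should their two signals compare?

With crosslinked probe at a fixed concentration and equal protein loads, band intensity should rise with binding activity until free probe becomes depleted. Magnesium favours formation of the G-rich triplex, and the psoralen crosslink retains the third strand after dilution into extract.

The probe also presents ordinary duplex and ends, so other proteins could shift it. However, 1 nM probe in an assumed 20 microlitres is roughly half a nanogram, giving poly(dI-dC) a several-thousandfold mass excess. This should absorb most nonspecific duplex binding. End-binding proteins such as Ku are competed less efficiently, although the polymer supplies ends too. To erase the expected difference, they would have to dominate the scored band, or comigrate and vary in the opposite direction. That is possible but not the likeliest outcome. The probe-only lane cannot settle the band's identity, so a labelled duplex lane and unlabelled triplex versus duplex competition on a few extracts would confirm it.

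Tumour nuclear extracts should therefore give a stronger major shifted band, and a higher HeLa-normalised signal, than matched normal nuclear extracts. Tumour-to-normal ratios should generally exceed one across the 63 patients, though not necessarily in every pair.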